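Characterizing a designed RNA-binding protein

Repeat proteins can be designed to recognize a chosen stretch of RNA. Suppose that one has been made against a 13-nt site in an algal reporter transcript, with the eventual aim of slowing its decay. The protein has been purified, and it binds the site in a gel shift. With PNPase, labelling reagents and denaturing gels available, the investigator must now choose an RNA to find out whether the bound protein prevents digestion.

End the first test RNA at the site's last nucleotide, or one beyond, and measure how much remains full length. Adding a loading tail in the hope of seeing a stalled fragment invites a false negative. Once under way, PNPase may dislodge the protein and consume the site, even from a tail of only about 8 nt.

Include the whole site and leave a 3′ hydroxyl. Start with trace labelled RNA and about 1 µg protein in 15 µL for 20 minutes on ice. Digest with 0.2 µg PNPase for 30 minutes at 25°C, with 2 mM each of magnesium and phosphate. Express the intact band relative to a protein-only lane. Protection may be partial.

Since there is no size change, specificity depends on controls. Require dose-dependent survival, degradation with BSA, and degradation of a matched nonbinding RNA. Map boundaries separately, using Dis3 and a tailed substrate.

Experience across laboratories is mixed, and some tight binders do stall PNPase, so test a tailed version of your own site too. Neither outcome establishes stabilization in the alga.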